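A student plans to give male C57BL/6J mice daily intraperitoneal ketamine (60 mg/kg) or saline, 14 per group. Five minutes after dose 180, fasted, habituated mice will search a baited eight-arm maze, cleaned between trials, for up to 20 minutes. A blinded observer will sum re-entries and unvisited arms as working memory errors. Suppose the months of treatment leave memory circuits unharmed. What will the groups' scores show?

An eight-arm maze measures working memory by asking a hungry mouse to collect food from each arm without returning to one it has emptied. Errors reflect memory only if the animal can walk normally and wants the food. Ketamine is an NMDA receptor antagonist and dissociative anaesthetic that acts within a few minutes of intraperitoneal injection. A dose of 60 mg/kg is more than half the roughly 100 mg/kg used in mouse anaesthetic mixtures, and it causes marked incoordination and some sedation, often followed by disorganised hyperactivity, over tens of minutes.

Testing runs from 5 to 25 minutes after injection, so it coincides with the strongest effects. Six months of dosing may produce tolerance that shortens the sedation, but is unlikely to make mice behave normally so soon after this much drug. The saline group has no such handicap, and the scoring turns it directly into errors. A mouse that stays in the centre earns eight errors without making a single wrong choice, while one that staggers or circles into the same arms collects re-entries. Acute NMDA blockade also disrupts working memory temporarily, even in healthy circuits. Blinding, habituation and cleaning remove none of these effects.

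The ketamine group will therefore very probably score substantially worse than the saline group, despite having unharmed memory circuits. Much of the excess is likely to come from unvisited arms. It would look like damage from chronic treatment, although a first dose could produce the same result.

To test for lasting harm, the student should run the maze after a washout of several days or more, and confirm that movement and bait consumption are comparable between groups. Re-entries should be scored separately from unvisited arms, alongside total entries. Tested that way, mice with intact memory circuits should perform about as well as controls.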